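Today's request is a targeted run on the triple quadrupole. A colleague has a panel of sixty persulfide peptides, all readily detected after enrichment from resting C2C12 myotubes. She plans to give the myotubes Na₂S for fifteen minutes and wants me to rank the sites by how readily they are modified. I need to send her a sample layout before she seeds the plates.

I could end up ranking noise. However precise the instrument, a short sulfide pulse may leave nearly every site unchanged, including those that polysulfide or hours of GYY4137 would raise. Myotubes might still respond, since labs disagree and sulfide salts do lift total persulfidation in certain cells after 1 to 24 hours. Why remains untested. My first layout will therefore be a pilot with vehicle, Na₂S and Na₂S₄ as positive control. Two flat treatments would send me back to the assay. Since she wants susceptible sites, polysulfide should then be her main treatment.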